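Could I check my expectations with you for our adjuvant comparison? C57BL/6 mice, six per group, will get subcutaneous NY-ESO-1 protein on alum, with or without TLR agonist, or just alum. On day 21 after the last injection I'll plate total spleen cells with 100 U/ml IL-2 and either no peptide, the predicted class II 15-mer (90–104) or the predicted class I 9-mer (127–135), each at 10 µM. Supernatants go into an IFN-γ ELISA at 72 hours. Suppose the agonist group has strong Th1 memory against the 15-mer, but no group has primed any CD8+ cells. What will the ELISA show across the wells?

Total splenocytes contain both T cell subsets, and an ELISA cannot identify the secreting cell, so crossover deserves consideration. The 15-mer could be trimmed to a class I ligand, but no CD8+ cells have been primed, and naive precursors are too rare to contribute appreciably in 72 hours. The 9-mer would have to bind I-Ab and match a primed CD4+ population. It shares no residues with 90–104 and lacks the flanks that usually stabilise class II binding, so this is unlikely even at 10 µM.

IL-2 also does more than sustain T cells. At 100 U/ml it can draw some IFN-γ from NK and bystander cells, but it is equally present in the no-peptide wells and is unlikely to mask strong recall. Alum stays largely at the injection site, and acute stimulation by the agonist should have subsided by day 21.

The ELISA should therefore show high IFN-γ in the agonist group's 15-mer wells, possibly amplified by NK cells responding to the activated CD4+ cells. The 9-mer wells should match their no-peptide controls in every group, at a low but perhaps detectable background. Protein on alum should give a weak or absent 15-mer response, given alum's Th2 bias, and alum alone should remain at background throughout.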